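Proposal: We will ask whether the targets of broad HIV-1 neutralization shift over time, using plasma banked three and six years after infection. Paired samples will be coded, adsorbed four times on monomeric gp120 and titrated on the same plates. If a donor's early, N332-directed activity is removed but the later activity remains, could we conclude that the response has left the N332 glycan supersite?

Review: This inference rests on failed capture by a bait separated from its normal companions. Where adjacent molecules help to form a binding surface, leaving them out makes true partners look indifferent. Some membrane proteins, for example, catch a partner on another cell only if their own cell also carries that partner. A pull-down that omits it is reproducibly and falsely negative.

Your bait is gp120 without the rest of the envelope trimer. The later antibodies might still target N332 while preferring the trimer, or glycans that the recombinant protein lacks, though neither explanation is established. You would then report a change of target where none had occurred.

Poor removal by gp120 cannot rule out the N332 supersite, so please test it directly at both dates, whatever the adsorption shows. Use available pseudoviruses lacking one or two supersite glycans, each beside its parent. Call a sample N332-dependent when titers fall in more than three backgrounds, preferably across subtypes. Some laboratories see this mismatch and others do not, so tabulate adsorption against knockout results for your own donors. Claim a shift only where the knockout effect also fades.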